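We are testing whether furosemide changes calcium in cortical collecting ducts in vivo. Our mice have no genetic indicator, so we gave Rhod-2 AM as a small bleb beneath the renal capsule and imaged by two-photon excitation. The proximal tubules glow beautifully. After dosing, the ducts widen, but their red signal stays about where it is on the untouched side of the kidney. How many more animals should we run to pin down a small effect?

Your ducts are no brighter than untouched tissue, which suggests that they never loaded. A subcapsular bleb supplies proximal tubules and leaves collecting ducts practically empty. Neither extra animals nor blocking efflux with sulfinpyrazone will repair that.

Put the dye in by micropuncture. Use an intravenous bolus of filtered green marker to pick out late-filling distal loops, then ease a sharp pipette into a loop or the tissue next to it. Another bleb means you are too superficial. Begin with 100–200 µM Rhod-2 AM, infused slowly at multiple sites, and image 30 minutes later. These values are not established, so adjust until undamaged duct cells clearly exceed your untouched region and flow persists.

Expect some cells to pulse to around threefold before any furosemide. Collect matching lengths of predose and postdose recording at 1 Hz, and compare shifts in mean F/F₀ and pulse rate with vehicle, using one value per mouse. Apply ATP locally last to validate quiet cells.

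Keep measuring that widening, too. Increased flow can itself raise calcium, so even a real furosemide effect may be indirect.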